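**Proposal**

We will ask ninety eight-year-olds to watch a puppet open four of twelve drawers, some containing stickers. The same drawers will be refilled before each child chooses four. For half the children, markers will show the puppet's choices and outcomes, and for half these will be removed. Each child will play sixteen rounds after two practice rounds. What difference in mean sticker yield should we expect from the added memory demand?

**Review**

The proposed mean treats the children as one population with one response. If only some respond, the others water down their change until it appears small and universal. Cell biologists meet this when an enzyme strongly alters a tiny share of a protein complex, and measuring the whole supply reveals almost nothing.

I would expect fewer stickers without markers, but the loss might belong mostly to a handful of children, and you could wrongly credit it to limited memory at this age.

Among adults, concealing a demonstration can lead a minority to imitate it exactly, unsuccessful choices included, even after practice. Whether your children will do so needs checking. Please record each drawer opened, include rounds in which the puppet does badly, and classify children who reproduce the full set on at least half the rounds containing an empty drawer. Give their frequency in each condition, and the sticker gap with and without them, before interpreting it as forgetting.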